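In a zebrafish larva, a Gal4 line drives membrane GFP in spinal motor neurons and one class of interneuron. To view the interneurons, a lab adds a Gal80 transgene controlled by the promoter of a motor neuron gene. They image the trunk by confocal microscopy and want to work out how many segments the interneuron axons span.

The motor neurons' silence is inferred solely from the promoter driving Gal80. Yet repression requires enough Gal80 relative to Gal4, which an entire group may lack despite expressing that gene. The image thus contains interneuron fibers plus those of any unsilenced motor neurons.

It follows that motor neurons remain candidates until counterstaining shows they lack GFP. Check their somata first. If any are green, exclude their known arbors, leave inseparable overlaps unassigned, and provisionally measure what remains. Since one borrowed branch can shift an endpoint, confirm the span with an independent, narrower driver.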